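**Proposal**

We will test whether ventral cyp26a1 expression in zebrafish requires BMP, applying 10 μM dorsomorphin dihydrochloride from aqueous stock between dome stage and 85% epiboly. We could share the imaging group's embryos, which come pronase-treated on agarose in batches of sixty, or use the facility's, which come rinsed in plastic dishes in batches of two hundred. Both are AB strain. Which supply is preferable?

**Review**

The supplies differ in what separates bath from tissue. Any intervening layer can reduce what arrives, producing a convincing false negative. RNA probes, for instance, can miss faint facial expression in whole mouse embryos that sections reveal, possibly through poor penetration.

The facility's embryos retain their chorions, which pronase removes. Their ventral expression might survive treatment and be wrongly declared BMP-independent.

Take the imaging group's supply. This salt is reported to be much weaker on intact embryos, probably because of restricted entry, although the evidence is one unquantified observation. Ask for both treated and control embryos to receive 0.5 mg/mL pronase at 3 hours, followed by three washes. Keep the agarose thin, and confirm that every chorion is off before dosing.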